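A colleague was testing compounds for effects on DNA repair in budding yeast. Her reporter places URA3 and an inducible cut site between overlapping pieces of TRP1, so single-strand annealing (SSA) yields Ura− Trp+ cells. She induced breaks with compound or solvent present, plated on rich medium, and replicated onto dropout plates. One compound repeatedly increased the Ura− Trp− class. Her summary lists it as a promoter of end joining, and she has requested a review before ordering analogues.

The order should wait until the Ura− Trp− colonies have been genotyped. A treatment that left rebuilt TRP1 poorly expressed, or delayed growth, could produce these plates even if every one of those colonies arose by SSA. Support for this concern comes from a small amount of work with another reporter, so her own clones must decide it.

She should return to the rich plates and sequence at least 10–20 double negatives per treatment, using parental and Trp+ cells as controls. Complete TRP1 with the URA3 interval deleted demonstrates SSA. Only an end-joining junction supports her label, and clones that fail to amplify remain unknown.

The revised SSA frequency is (Ura− Trp+ + f × Ura− Trp−) / all survivors, where f is the tested fraction showing SSA. It needs an uninduced background correction and a binomial interval on f.

I also recommend timed qPCR of the restored junction, scaled to each treatment's late value, together with cutting measurements, because the compound might slow break induction. If confirmed SSA clones grow after restreaking and longer incubation without tryptophan, that would suggest lag or reversible silencing.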